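An MRI map can show muscle fibres a plausible 40 µm wide when they are considerably wider. If the analyst fixes water's free diffusion rate too high, the model explains the slower observed movement by packing membranes closer together. Generally, whatever may vary pays for errors in whatever may not.

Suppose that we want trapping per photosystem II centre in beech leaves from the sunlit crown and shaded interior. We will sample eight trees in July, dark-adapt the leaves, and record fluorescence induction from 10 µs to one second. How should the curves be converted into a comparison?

The customary conversion, TR/RC = 4(F300−F50)/(FJ−F50), also fixes something uncertain, allowing no excitation transfer between photosystems. Transfer flattens the early rise, so trapping, like fibre width, would be underestimated. Growth light probably alters connectivity enough to reverse comparisons in orchids, which justifies checking beech.

Estimate each trace's curvature C and multiply its flux by 1 + C. For illustration, take readings of 500, 580 and 900 at 50, 100 and 300 µs, FJ of 1,500 at 2 ms, and a maximum Fm of 2,500.

VJ = (FJ−F50)/(Fm−F50) = 0.5

W = (F100−F50)/(FJ−F50) = 0.080

WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5) = 0.097

C = (WE−W)/[VJ×W×(1−WE)] = 0.47

Trapping rises from 1.60 to a model estimate of about 2.35. Repeat for every leaf, check whether C differs with canopy position, and test crown against interior using both corrected and uncorrected values.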